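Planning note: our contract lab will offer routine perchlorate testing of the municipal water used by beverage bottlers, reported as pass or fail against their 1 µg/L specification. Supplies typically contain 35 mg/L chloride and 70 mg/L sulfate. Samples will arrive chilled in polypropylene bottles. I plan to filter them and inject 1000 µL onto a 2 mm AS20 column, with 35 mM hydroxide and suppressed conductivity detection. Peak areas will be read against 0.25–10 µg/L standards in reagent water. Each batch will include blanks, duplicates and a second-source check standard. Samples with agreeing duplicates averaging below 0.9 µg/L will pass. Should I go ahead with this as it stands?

We are making a pass or fail call with a 10% margin, so we need to know what could make a sample just above 1 µg/L read below 0.9. Storage is an unlikely cause, since perchlorate is stable in chilled drinking water and has little affinity for polypropylene. A coeluting compound would generally give us a false failure, and the AS20 is designed to separate the familiar aromatic sulfonate interference. Sensitivity should be adequate with this injection volume, and our lowest standard will test it.

Next we consider what else is in that millilitre. Chloride contributes about 1 µeq and sulfate about 1.5 µeq, against roughly 10 pmol of perchlorate at the limit. If we remember the column capacity correctly, at several tens of microequivalents, we are using only a few percent of it, so gross overload is unlikely. However, we are integrating a tiny peak after some 250,000 times as much charge has passed through the suppressor and detector. Residual tailing or modest peak broadening could cost us area that the reagent water standards do not lose, though some labs find such losses in drinking water and others do not. We would only need 85% recovery for a true 1.05 µg/L to read 0.89 and pass, and supplies saltier than the typical one could do worse.

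Would we notice? Our blanks would be clean, our second-source standard would agree with the calibration, and our duplicates would agree because both share the same bias. Recovery may well be good at these salt levels, but nothing in the batch measures it, and a loss of 10 to 15% is too plausible to assume away.

We should therefore not launch it quite as it stands, because it risks passing marginally noncompliant water undetected. We keep the method, but first establish recovery and precision at 1 µg/L in real supplies, including the saltiest, and set the pass threshold from those results. We then include a 1 µg/L matrix spike for each supply in routine batches, withholding a pass when recovery is too low to support it.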